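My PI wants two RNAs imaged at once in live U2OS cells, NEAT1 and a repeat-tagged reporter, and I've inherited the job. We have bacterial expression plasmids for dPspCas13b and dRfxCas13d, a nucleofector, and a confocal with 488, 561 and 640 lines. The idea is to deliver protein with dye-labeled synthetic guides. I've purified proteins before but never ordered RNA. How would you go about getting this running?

I'd put dPspCas13b on NEAT1, where it is well established, and dRfxCas13d on the reporter, where the repeats help the less dependable imaging protein. Each recognizes its own direct repeat, so they can share a cell. Get each color working alone first.

1. Check that both plasmids encode nuclease-dead proteins with nuclear localization signals, and note any fluorescent fusions that would occupy a channel.
2. Express overnight at 16 to 18 °C, then purify by affinity, heparin and size exclusion chromatography to remove bacterial RNA and RNases. Freeze single-use aliquots.
3. Design two or three guides per target, plus non-targeting controls, with spacers complementary to the RNA. Psp takes a 22 to 27 nt spacer followed by its repeat, and published NEAT1 spacers are the best start. Rfx takes its mature repeat followed by a spacer of about 23 nt.
4. Order a few nanomoles each as HPLC-purified RNA. Put the dye and three nucleotides of 2′-O-methyl and phosphorothioate protection on the spacer end, meaning 5′ for Psp and 3′ for Rfx. Specify an unmodified direct repeat, since a dye there can abolish Psp labeling, probably by disturbing recognition. Protection alone on the repeat may be tolerated, but test it side by side before adopting it. Cy3 and Cy5 suit your lasers. Dyes are expensive, so screen dye-free guides first if your proteins are fluorescent, keeping the spacer protection, which Rfx may need to give a signal.
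5. Dissolve at 100 µM in RNase-free water and store aliquots dark at −80 °C.
6. Assemble each complex separately for 15 minutes at room temperature, with a slight excess of protein, since free labeled guide adds background.
7. Nucleofect about 200,000 cells in 20 µL using the U2OS program, trying 10, 30 and 100 pmol of complex. Plate on glass and image sequentially at about 4, 8 and 24 hours.

NEAT1 should give several nuclear foci. Confirm both targets by FISH, and use reporter-negative cells and single-color dishes as controls, because dye-labeled RNA can form misleading puncta.

Bright haze calls for less complex, while cytoplasmic dots suggest trapped or degraded guide. If Rfx fails, substitute dPguCas13b with its own spacer-modified guides, or use fluorescent coat protein if the reporter's repeats are MS2 or PP7.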